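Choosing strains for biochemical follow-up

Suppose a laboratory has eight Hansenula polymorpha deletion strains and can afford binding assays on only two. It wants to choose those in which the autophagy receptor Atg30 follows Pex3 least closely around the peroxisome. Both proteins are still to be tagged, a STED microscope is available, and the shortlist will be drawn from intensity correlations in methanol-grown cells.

The usual choice would be STED for both proteins, but Atg30 is faint and sparse in STED even with HaloTag. It can be located, yet noise pulls correlations towards zero, so a strain with less Atg30 could be shortlisted as having altered colocalisation.

Start instead with Pex3-Halo in STED and Atg30-GFP recorded simultaneously in confocal mode, accepting confocal resolution for the comparison. Sample both along a circle fitted to each ring, smooth, and calculate r per organelle. Choose the two strains with correlation and Atg30 intensity tabulated side by side.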